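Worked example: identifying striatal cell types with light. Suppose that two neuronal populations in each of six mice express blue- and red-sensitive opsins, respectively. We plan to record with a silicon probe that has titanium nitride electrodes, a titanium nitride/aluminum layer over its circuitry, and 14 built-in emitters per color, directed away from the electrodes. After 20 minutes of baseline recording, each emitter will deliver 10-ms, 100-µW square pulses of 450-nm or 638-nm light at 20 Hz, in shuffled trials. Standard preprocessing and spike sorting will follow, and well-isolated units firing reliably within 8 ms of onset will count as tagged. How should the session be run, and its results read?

A square light pulse on silicon can generate a photoelectric transient at onset, just ahead of the spikes we want to count. To corrupt tagging, it would have to saturate the amplifiers or survive preprocessing looking like a local spike. Neither is likely here. The metal layer shades the circuitry, and the emitters point away from the electrodes, which receive mainly scattered light from a modest 100 µW. Any residual should be small, fixed to the pulse edges and similar across many channels, so filtering and common-median referencing should largely remove it. Real evoked spikes are confined to neighboring sites and typically arrive a few milliseconds later, with some jitter. The square pulses can stay.

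Run the session as planned. Let the probe settle, record the 20-minute baseline, and shuffle emitters and colors, with pauses between trains for the opsins to recover. Sort baseline and stimulation periods together. For each unit and emitter, compare firing in the first 8 ms with equivalent windows before the train. A tagged unit should respond well above chance, keep its spontaneous waveform and respond best to nearby emitters.

Assign identity using both colors, since red-sensitive opsins also absorb blue light. Units driven by 638 nm belong to the red-opsin population, whether or not 450 nm also drives them. Units driven only by 450 nm belong to the blue-opsin population. Leave nonresponders unidentified, and report the counts for each of the six mice.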